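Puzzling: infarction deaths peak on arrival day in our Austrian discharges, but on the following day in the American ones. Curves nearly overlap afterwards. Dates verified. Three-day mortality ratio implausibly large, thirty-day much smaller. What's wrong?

Most likely the American file is missing the earliest deaths. US emergency department deaths can be billed as outpatient visits, whereas comparable Austrian patients probably count as inpatients, though confirm their rules. Arrival day is also only a partial day, so without those deaths the peak falls on the next. A fixed gap at the start dominates three-day mortality and is diluted by thirty days, just as you see.

To test it, exclude all stays with identical admission and discharge dates, both deaths and survivors, in both countries and recompute the ratios. If they fall close to 1, the gap is confined to entry. Then, in the full cohorts, add US emergency deaths with infarction listed first to both numerator and denominator, using the State Emergency Department Databases or Medicare outpatient claims. Don't add patients transferred (counted elsewhere) or released alive (probably ruled out). The arrival-day peak should appear, and the two corrections should roughly agree. Try cardiac arrest codes as a sensitivity check, since some infarctions will be recorded that way.

The other candidate is day counting, as some US files record same-day stays as one day even when the dates are right. Recalculate from the dates, though this alone would move the peak without much changing three-day mortality.

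If you can't get emergency records, report thirty-day mortality without same-day stays alongside the overall figure, both standardized by age and sex, noting that exclusion understates mortality and omits any real differences in early care. Any remaining gap may still reflect severity, coding or length of stay. I'd drop the three-day ratio.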